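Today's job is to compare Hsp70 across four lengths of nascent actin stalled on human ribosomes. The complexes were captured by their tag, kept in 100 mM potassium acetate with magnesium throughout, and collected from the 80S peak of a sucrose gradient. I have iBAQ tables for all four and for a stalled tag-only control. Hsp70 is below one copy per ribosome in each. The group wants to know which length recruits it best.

These particles came from the 80S peak and only ever saw mild salt. I would worry about Hsp70 binding newly uncovered ribosomal proteins if a harsh wash had stripped away the 40S, but here the subunits are still joined and that surface is covered. I can do the ordinary comparison. I will divide Hsp70's iBAQ by the large-subunit mean, compare each length with the tag-only control, and rank them. I will describe the excess as binding retained through purification, since some chaperone may have dissociated on the gradient.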